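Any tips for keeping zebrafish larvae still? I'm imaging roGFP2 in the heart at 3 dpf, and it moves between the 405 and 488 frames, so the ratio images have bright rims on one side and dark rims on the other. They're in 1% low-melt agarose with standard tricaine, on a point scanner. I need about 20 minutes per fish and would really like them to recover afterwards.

Switch to line-sequential acquisition first. Those rims come from the heartbeat, which standard tricaine doesn't stop, and alternating 405 and 488 on each line puts the channels milliseconds apart.

1. Use the same detector and emission band for both tracks so that no hardware has to move. Scan fast over a cropped field, around 256 pixels wide, without frame averaging. The heart may look distorted, but the channels should match.
2. If rims remain or you need stacks, pause the heart with 10 to 20 mM BDM in the bath and agarose. Use the lowest dose that works, and wash it out promptly in fresh embryo medium. Check recovery on a few spare larvae first.
3. Stopping circulation can change redox state, so compare ratios early and late in the arrest with those from beating hearts. If they drift, arrest only briefly, or record beating hearts and select frames at the same phase of the cycle.

If the whole larva also drifts, raise the agarose to 1.5%. Avoid extra tricaine, which compromises recovery, and ordinary blebbistatin, which is fluorescent and phototoxic under blue light.

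For analysis, subtract background, mask out dim edge pixels and divide the summed intensities over the ventricular wall. This tolerates small shifts well and may rescue the images you already have.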